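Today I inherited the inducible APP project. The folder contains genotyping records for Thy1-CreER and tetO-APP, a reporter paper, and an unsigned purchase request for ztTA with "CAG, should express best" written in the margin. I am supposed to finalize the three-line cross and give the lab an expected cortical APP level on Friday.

A quick answer would promise high expression from mice that may make no human APP. The margin note considers only the promoter, but I need excision, tTA and the responder all working together. With this kind of driver and responder, ztTA can be silent in cortex however well it lights up a reporter. Scaling up another converter's output would hide that possibility.

I'll change the request to ROSA-LNL-tTA. On Friday I'll say two to three times endogenous, provisionally, with zero transgene still possible until we check.

For that check I need about four mice each of induced triples, uninduced triples, converter plus responder, responder alone and nontransgenics. I'll confirm tamoxifen tolerability, induce at eight weeks and harvest two weeks later. A 6E10 blot with a positive lysate will tell me whether human APP exists. Y188 signal over GAPDH, divided by the nontransgenic mean, will give the fold level. If nothing appears, I'll examine excision and tTA RNA.

I shouldn't call ztTA useless generally, since the evidence is thin and could reflect one colony.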